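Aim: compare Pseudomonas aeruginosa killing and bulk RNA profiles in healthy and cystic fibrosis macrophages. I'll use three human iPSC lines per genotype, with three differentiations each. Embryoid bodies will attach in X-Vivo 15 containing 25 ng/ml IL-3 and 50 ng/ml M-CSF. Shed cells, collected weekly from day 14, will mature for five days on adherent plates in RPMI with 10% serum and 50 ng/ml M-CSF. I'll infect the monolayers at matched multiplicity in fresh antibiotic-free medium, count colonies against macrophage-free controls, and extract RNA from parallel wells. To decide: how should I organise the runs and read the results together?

A false genotype difference could survive normal macrophage-free controls if the monolayers differed in composition, since those wells report only bacterial growth. However, harvesting shed cells leaves most stem and stromal cells behind, and five days of M-CSF with adherence strongly selects macrophages. Purity of roughly 90% or more is a reasonable expectation. A few percent of other cells could contribute stray lineage transcripts, but a substantial killing difference would need a much larger imbalance that tracked genotype. That is unlikely, and routine CD45, CD14 and CD163 staining would reveal it.

Those controls would also miss antibiotic carried inside cells. Standard X-Vivo 15 formulations contain gentamicin, which macrophages take up by pinocytosis. Five days in RPMI and a further medium change should leave little able to reach the bacteria, and both genotypes share the exposure. It is unlikely to determine the comparison, provided that maturation is also antibiotic-free and the monolayers are washed.

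Finally, Pseudomonas can kill macrophages, making cell loss resemble defective killing. This matters mainly in long or heavy infections, so a low multiplicity, a window of roughly one to four hours and a viability reading should contain it.

The plan can proceed. Each run should include healthy and cystic fibrosis lines at the same harvest week, sharing a serum lot and a log-phase inoculum, with multiplicity based on adherent cell counts. Colonies from supernatant plus cell lysate should be expressed against time-matched macrophage-free wells, with the starting inoculum distinguishing net killing from growth restriction. RNA should come from infected and uninfected wells at the same time point, allowing a genotype-by-infection comparison. Differentiations are nested within lines, giving three biological units per genotype. Higher bacterial survival across the cystic fibrosis lines, at comparable macrophage viability, would indicate impaired bacterial control, with the RNA differences suggesting mechanisms to test.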